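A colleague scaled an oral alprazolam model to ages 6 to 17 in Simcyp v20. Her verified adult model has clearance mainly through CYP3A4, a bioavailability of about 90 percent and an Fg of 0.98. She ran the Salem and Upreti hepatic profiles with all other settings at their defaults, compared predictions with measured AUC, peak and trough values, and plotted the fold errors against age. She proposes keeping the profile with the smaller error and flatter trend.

Accept the comparison and let her proceed with the profile it favours. A reviewer might hesitate because v20 couples Salem to a maturing intestinal CYP3A4 curve and Upreti to a flat one. For an oral drug that is largely lost in the gut wall, such as tacrolimus, the intestinal setting can shift exposure enough to make a reasonable liver function look poor. Gut curves then have to be set and compared separately.

Her Fg is 0.98, however, so the intestine removes only 2 percent of what is absorbed. Even doubling its activity would lower AUC by only about 2 percent. Any substantial difference between her runs therefore comes from the liver, as she assumed, and there is no need for additional intestinal simulations.

Her write-up should give the software version, the settings, the slope against age and the absolute average fold error, 10^mean(|log10(predicted/observed)|), for which 2 or less is acceptable. Neither hepatic function performs best in every group's hands, so she should check her choice against new observations before extending it to younger children.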